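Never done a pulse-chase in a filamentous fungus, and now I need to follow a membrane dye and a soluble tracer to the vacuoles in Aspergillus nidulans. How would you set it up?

I'd use FM4-64 with Alexa Fluor 488 hydrazide on germlings in glass-bottomed dishes, where they adhere well enough for quick medium changes.

- Grow sparse conidia in supplemented minimal medium for 14 to 16 hours at 25 to 28 °C.
- Identify vacuoles by prestaining with about 10 micromolar CMAC for 15 to 20 minutes.
- Pulse with 0.2 to 0.5 mM hydrazide for 15 minutes as a starting point, adding 5 to 10 micromolar FM4-64 for the last two minutes.
- Wash three times with medium at growth temperature, and start the clock at the first wash.
- Image sequentially at 2, 5, 10, 20, 40, 60 and 90 minutes, using fresh fields to limit light damage.

Expect FM4-64 in moving endosomes within about ten minutes and on vacuole membranes by 30 to 60. Soluble tracer should collect in the lumen, most visibly in the large vacuoles near the spore.

Fluid uptake is the uncertain part, so pilot each dye alone alongside unstained cells. If it is faint, load for one to two hours, accepting poorer time resolution. Lucifer yellow is a cheaper alternative, while large dextrans cross walls poorly. Include an ice-cold control, and skip hyphae that stain throughout immediately, since they are damaged.

Single-colour endosomes need not mean sorting, since the pulses are staggered and the wall may delay the dyes unequally. For a common start, load both together on ice, which pauses uptake while they diffuse through, then wash cold and warm up. Try 45 minutes, though Aspergillus may need a different time, and check that growth resumes.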